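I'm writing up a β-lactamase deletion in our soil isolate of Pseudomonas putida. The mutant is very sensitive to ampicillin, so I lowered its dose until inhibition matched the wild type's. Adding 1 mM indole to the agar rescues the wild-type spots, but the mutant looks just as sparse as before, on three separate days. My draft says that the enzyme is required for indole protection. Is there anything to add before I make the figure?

Add an indole series before keeping that sentence. You adjusted the ampicillin, but the deletion may also have changed how much indole protects. Repeating 1 mM cannot reveal that.

Keep each strain's ampicillin dose and cross it, plus an antibiotic-free control, with 0, 0.1, 0.25, 0.5 and 1 mM indole. That makes ten plates per strain. Bag each concentration separately to contain the protective vapour, and count at 24 hours. If the mutant still fails, include 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses. Look in both directions, because the evidence for such shifts is only qualitative.

Let S(i) be the count with ampicillin divided by the count without it at indole dose i. Plot log10[S(i)/S(0)], marking detection limits and doses where indole itself harms growth. Regrow stray survivors on plain medium and retest them for stable resistance.

Reproducible protection anywhere means the enzyme is not strictly required. A displaced peak suggests an altered effective dose, and a smaller one suggests a contribution. A flat curve that complementation restores supports requirement within that range. For now, write that protection was not detected at 1 mM.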